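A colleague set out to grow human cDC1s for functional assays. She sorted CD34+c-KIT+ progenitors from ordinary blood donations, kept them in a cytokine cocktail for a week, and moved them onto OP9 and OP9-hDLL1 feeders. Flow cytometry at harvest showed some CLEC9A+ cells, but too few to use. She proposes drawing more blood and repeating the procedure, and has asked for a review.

More blood would feed scarce cells into the same weak steps. Non-mobilized adult progenitors may not multiply in cytokines alone, and mouse OP9 stroma can support them poorly.

She should omit pre-expansion and substitute human bone marrow mesenchymal stromal cells for parental OP9. These presumably sustain growth while OP9-hDLL1 provides Notch signaling. The change can lift live yield around tenfold, to about 100 cells per progenitor, with a larger cDC1-like share.

Each well of a round-bottom 96-well plate receives 2,250 human stromal cells irradiated at 16 Gy and 750 OP9-hDLL1 irradiated at 30 Gy. A day later, she should wash off loose feeders and add 1,000 freshly sorted progenitors. The medium is IMDM with 10% fetal calf serum, penicillin, streptomycin, 50 µM β-mercaptoethanol and, in ng/mL, FLT3L 100, SCF 5, TPO 5, GM-CSF 5, IL-7 1 and M-CSF 0.5. Half is renewed every six to seven days until harvest at days 14–21.

Support is thin and other laboratories' findings differ, so she should first split one donation between both procedures and compare gated counts.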